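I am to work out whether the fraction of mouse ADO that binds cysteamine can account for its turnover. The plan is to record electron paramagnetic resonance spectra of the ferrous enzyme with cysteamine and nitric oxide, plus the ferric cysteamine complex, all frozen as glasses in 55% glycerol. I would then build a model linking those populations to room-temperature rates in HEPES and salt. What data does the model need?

It needs rates and spectra from the same solvent. In 55% glycerol, turnover is about sevenfold faster at low cysteamine and 2.5-fold faster at saturation. Glycerol also increases the ferrous fraction binding cysteamine with nitric oxide, conceivably by repositioning the substrate. My plan would pair activated spectra with unactivated rates. The inactive ferric complex would give no warning, since its signal stays unchanged, and switching to sucrose or PEG-200 would inhibit turnover. I will measure kinetics in 55% glycerol, counting stock carryover, and model them against the ferrous nitric oxide spectra.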